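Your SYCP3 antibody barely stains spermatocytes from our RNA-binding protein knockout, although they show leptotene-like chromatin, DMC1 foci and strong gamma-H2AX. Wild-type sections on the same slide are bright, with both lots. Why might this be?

The most likely explanation is that the knockout cells really contain little SYCP3. Bright wild-type sections on the same slide with both lots argue strongly against an antibody or staining failure, and cells can make breaks and load DMC1 without SYCP3. Your protein may be needed to stabilise or translate Sycp3 mRNA. There is precedent in DAZL, which promotes its translation.

The next possibility is early arrest. SYCP3 is fine and faint in leptotene, while the bright cells in an adult control are mostly pachytene. Compare with leptotene cells in the wild type, ideally from P10 to P12 testes, at identical exposure. If those are equally faint, stage explains the result.

SYCP3 could also be made but fail to assemble on axes, leaving a diffuse signal. Stain spreads for SYCP3 with REC8 or HORMAD1, and add SYCP2 if you can, as the two proteins depend on each other for normal assembly. Axes without SYCP3 suggest a selective defect, whereas loss of all these markers suggests a broader one. Keep sections in the comparison, because spreading washes away soluble protein.

Then run a western blot and RT-qPCR on juvenile testes with similar cell composition. Normal protein points to assembly or epitope access. Low protein with normal RNA suggests impaired translation or protein instability, and low RNA suggests reduced transcription or transcript stability. RT-PCR across the coding region will reveal mis-splicing, and RNA immunoprecipitation from wild-type testes can test for binding.

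If the blot is normal, check that both blocks were fixed alike, since sharing a slide does not control for that. Try retrieval in Tris-EDTA at pH 9 for about 20 minutes at 95°C, and an antibody against a different region of SYCP3.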